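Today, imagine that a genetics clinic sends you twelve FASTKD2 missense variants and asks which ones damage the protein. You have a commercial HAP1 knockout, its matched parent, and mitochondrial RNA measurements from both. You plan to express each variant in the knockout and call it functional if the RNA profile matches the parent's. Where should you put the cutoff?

Before choosing any cutoff, ask whether that parent contains FASTKD2 protein. Some wild-type HAP1 stocks have none that we can detect. Others apparently do, and we don't know which state is commoner, so test yours.

Think about what absence would mean. The knockout removed nothing, and a completely dead variant would match your reference perfectly. You would call it functional! Likewise, knocking out a relative in those cells would leave two members missing.

So begin with RT-PCR and immunoblots for all six FASTK members. Put 143B alongside to show that the FASTKD2 assays work, and blot enriched mitochondria as well as lysate, with a mitochondrial loading control.

If FASTKD2 is absent, move to an expressing line, or use the normal gene and empty vector as your two references. Recheck the family in the edited and complemented cells, because losing one member can shift another either way. Measure translation too, since RNA alone can mislead. Only when your references separate clearly can you place a cutoff between them.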